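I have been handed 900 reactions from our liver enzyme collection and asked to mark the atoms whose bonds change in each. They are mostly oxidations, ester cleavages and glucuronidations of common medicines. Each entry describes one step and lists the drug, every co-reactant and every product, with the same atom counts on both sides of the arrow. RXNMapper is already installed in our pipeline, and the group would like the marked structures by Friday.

I would normally run RXNMapper and read off the changed bonds, which can mislead when records show only a substrate and its metabolite. Added atoms then have no source, and it can map existing atoms onto them, inventing changes. For such records I would start from maximum common substructure alignment. These entries, however, include every co-reactant and balance, so each product atom has a source. That cause of error is absent, and I have no reason to switch. I will run RXNMapper, mark the changed bonds and do my usual spot check.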